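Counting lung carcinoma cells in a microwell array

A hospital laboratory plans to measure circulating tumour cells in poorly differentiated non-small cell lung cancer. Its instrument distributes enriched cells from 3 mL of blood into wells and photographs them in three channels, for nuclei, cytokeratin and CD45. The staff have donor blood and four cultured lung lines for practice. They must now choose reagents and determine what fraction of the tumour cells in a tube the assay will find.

Lung tumour cells differ widely in cytokeratin content. Directly conjugated antibodies serve well at the upper end of that range, but at the lower end even a broad pool may miss nine-tenths of the cells. Isoform coverage alone cannot ensure sufficient fluorescence.

When expression is unknown, stain indirectly, allowing multiple labelled secondaries to bind each primary. Expose fixed, permeabilised cells to unlabelled CK3-6H5, AE1 and AE3 (initially 5 µg/mL, 30 minutes), then to Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL, 20 minutes) with CD45-PE and DAPI. Include Fc block and wash three times after each incubation. Because the secondary targets the primaries' IgG1 subclass, select a CD45 antibody outside it, such as the IgG2a clone 5B1. Otherwise, leukocytes will appear cytokeratin-positive.

Let the faintest line and negative controls determine imaging settings. For each line, spike replicates near 10, 100 and 1,000 cells and express recovery as 100 × detected / spiked. Finding half to three-quarters of dim cells is a provisional guide only, since it has not been established for patient material.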